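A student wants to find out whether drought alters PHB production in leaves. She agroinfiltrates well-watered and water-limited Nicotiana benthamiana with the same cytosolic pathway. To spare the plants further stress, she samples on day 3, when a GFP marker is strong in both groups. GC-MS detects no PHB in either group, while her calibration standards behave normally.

Question 1: Do the blanks mean that her pathway failed?

Answer: Not necessarily. Cytosolic PHB gathers slowly and can be undetectable at days 3–5 despite strong expression.

Question 2: How should she repeat the experiment?

Answer: She should re-infiltrate the same leaf areas on day 5, including pathway-free controls, and sample on day 13, scoring damage instead of assuming it.

Question 3: What must she check before comparing watering treatments?

Answer: Well-watered plants must give PHB above background and the quantification limit. The schedule is unproven under drought, so a pilot is sensible.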